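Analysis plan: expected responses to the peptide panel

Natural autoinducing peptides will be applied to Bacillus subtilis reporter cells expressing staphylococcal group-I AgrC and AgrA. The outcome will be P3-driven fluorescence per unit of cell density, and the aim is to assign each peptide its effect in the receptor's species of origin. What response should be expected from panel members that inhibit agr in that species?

Most native inhibitors will give no activation alone, but some do activate these receivers, so increased fluorescence will not establish native agonism. Even the cognate peptide may only double the signal, as in the S. aureus receiver at 1% xylose. We will therefore first compare uninduced cells, induced cells, and induced cells with cognate peptide. After verifying that known inhibitors suppress the cognate response, we will assay every panel member alone and in competition. Native activator status will be assigned only after competition testing and confirmation in a native-species reporter.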